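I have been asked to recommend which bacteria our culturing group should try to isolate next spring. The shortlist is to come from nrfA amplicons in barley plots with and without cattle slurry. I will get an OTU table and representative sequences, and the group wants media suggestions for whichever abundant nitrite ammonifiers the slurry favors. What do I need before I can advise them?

Choosing media requires names, and FunGene's plain lineages would leave many of these abundant, responsive farm-soil OTUs at Bacteria. A clade-labeled database leaves far fewer unclassified, though its names are not proven more accurate, and the gain could come from either the labels or closer references.

I will cover both by collecting clade-assigned nrfA references, soil clones included, and prefixing every rank with the gene's clade before classifying. An OTU matching only clones identifies no organism, so it goes on the shortlist as a clade. I will suggest media only where a supported taxon justifies them.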